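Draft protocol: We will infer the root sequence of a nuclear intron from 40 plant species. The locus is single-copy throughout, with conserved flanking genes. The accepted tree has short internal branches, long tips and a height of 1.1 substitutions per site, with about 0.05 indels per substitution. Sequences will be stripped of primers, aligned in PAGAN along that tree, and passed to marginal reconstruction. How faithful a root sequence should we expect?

Comments: Hidden paralogues are the standard objection to plant nuclear markers, but a single copy in a conserved location answers it.

The draft does assume that a correct input will benefit the one output you need. Programs that work by shortcuts offer no such guarantee, and a setting can earn its reputation on most of the results while damaging a few.

Here the input is the accepted tree and the output is the root. In simulated proteins with this divergence, tree shape and indel rate, the true guide tree improves most PAGAN ancestors but considerably worsens the deepest. Clustal Omega behaves similarly, whereas PRANK benefits throughout. Nobody has established why, so for introns this is only a suspicion. Be prepared for a root that is too long, and less accurate than PAGAN would give unguided. Its surplus bases could be misread as sequence that the descendants lost.

For proteins, MAFFT's L-INS-i and E-INS-i modes recover the root best. These steps should show whether that holds for your DNA.

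1. Simulate introns on your tree with plausible indel rates.
2. Align them with MAFFT L-INS-i (`--localpair --maxiterate 1000`), guided PRANK, and PAGAN with and without your tree.
3. Reconstruct from each untrimmed alignment, always on the accepted tree.
4. Score the root alone, counting extra, missing and mismatched bases.
5. Apply the best two pipelines to the real introns, and mark their disagreements as uncertain.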